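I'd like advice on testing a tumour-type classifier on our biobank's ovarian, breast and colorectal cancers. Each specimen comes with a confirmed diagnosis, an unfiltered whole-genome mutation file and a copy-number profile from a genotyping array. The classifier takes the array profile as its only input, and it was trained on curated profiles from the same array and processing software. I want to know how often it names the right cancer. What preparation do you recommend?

You can run a standard validation. The unfiltered mutation files would matter if your model read them. A classifier that learns from curated whole-genome mutations can fail badly on raw calls, sometimes mostly because of a single false substitution in a particular context. For such a model, you would predict from fully filtered calls and investigate a collapse by taking out one class of failed call at a time.

Yours reads only array copy number. No sequencing call reaches it, so cleaning those files cannot alter a single prediction.

Apply the array quality checks, normalisation and segmentation that were used for training. Confirm that the genome build and feature order match, and that no test patient contributed to the training set. Fix any specimen exclusions before you look at the predictions.

Then run the model once on each eligible profile and compare its answer with the diagnosis. Report the proportion correct with a confidence interval, together with separate figures for ovarian, breast and colorectal cancers.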